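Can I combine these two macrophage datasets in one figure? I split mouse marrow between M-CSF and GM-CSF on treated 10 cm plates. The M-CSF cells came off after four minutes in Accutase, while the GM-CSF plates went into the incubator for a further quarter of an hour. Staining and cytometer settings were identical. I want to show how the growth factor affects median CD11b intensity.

CD11b intensity depends on how cells were detached as well as on what they expressed. Prolonged, warm Accutase exposure lowers it on GM-CSF macrophages, probably by cleaving surface protein. Your comparison therefore mixes growth factor with harvest, and these files cannot separate the two.

Repeat it without the incubator step. Rinse with PBS free of calcium and magnesium, then use 4 mL of Accutase at room temperature. M-CSF cells generally pipette off after three to five minutes. Stop the GM-CSF plates at ten minutes, move the loose cells into cold medium with 10% serum, and gently scrape the many remaining cells into cold PBS. Pool each plate's fractions, spin for ten minutes at 300 × g, wash, and stain with a live/dead dye in the panel.

The size of the loss is not well established, so test your own clone. For both culture types, prepare reference plates with 15 minutes of EDTA on ice and scraping. Within matched live gates, Accutase intensity over reference intensity should be near one. If it is lower than replicate noise explains, cut the exposure or use EDTA throughout.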